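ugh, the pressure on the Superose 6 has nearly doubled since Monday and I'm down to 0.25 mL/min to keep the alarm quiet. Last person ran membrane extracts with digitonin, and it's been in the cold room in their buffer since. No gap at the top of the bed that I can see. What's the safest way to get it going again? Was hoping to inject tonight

Digitonin has probably precipitated in the cold, so warm the column and wash it out gently.

1. Check the system pressure without the column. If it's still high, replace the inline filter and flush the tubing.
2. Cap the column and let it reach room temperature, about one to two hours.
3. Bypass it while flushing the old buffer from the lines, then run filtered, degassed, room temperature water at 0.1 to 0.2 mL/min. Give it two column volumes (about 50 mL for a 10/300), speeding up as pressure falls. Don't raise the alarm limit or start with ethanol, which increases pressure.
4. If pressure stays high, suspect protein or lipid on the inlet. Run one column volume of 0.5 M NaOH slowly, followed immediately by two of water. If that fails, replace the top filter according to the manual.
5. Equilibrate with two column volumes of your buffer, checking that the baseline is flat and pH is correct. Judge recovery against Monday's pressure at the same temperature and flow, since warming alone lowers it.

Tonight is realistic if water clears it quickly, but washing and equilibration take over three hours even at 0.5 mL/min. If it needs NaOH, borrow a column or equilibrate overnight. Spin your sample hard for ten minutes before injecting.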